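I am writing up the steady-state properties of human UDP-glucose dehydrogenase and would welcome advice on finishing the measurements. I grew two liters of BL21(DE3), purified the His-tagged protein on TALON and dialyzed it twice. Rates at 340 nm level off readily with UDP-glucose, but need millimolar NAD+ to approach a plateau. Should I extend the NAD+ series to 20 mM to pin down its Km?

Make a new preparation before extending the series. Your enzyme probably contains UDP-4-keto-xylose, an E. coli metabolite that holds the hexamer inactive and persists through salt washes, dialysis and gel filtration. It causes a lag and can raise the apparent NAD+ Km by an order of magnitude while barely affecting maximal turnover.

1. After your usual TALON washes, apply **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm has passed. Have about 20 column volumes ready. Exclude glycerol, since it binds borate and acidifies the buffer.
2. Elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze thoroughly.
3. Scan a sample at about 7 mg/mL, boil it for one minute, cool, spin and scan the supernatant. For a 1 cm path, divide supernatant A262 / 9,820 by (original A280 − supernatant A280) / 50,600. Wash longer if this ratio is not close to zero.
4. Confirm that the lag is absent, then repeat both titrations. Use a Hill fit, as slight negative cooperativity for NAD+ will remain.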